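Dear student,

Can purification change a mixture's proportions? When short DNA strands are captured on magnetic beads at about 40% isopropanol, most below 40 nucleotides stay in the liquid and are poured away, while much longer ones are kept. Success with one molecule thus says little about another that binds differently.

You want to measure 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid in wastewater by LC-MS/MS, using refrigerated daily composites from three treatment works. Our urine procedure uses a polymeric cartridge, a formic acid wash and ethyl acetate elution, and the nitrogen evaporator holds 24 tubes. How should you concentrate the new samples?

Concentration by binding will again favour whichever molecules attach and detach conveniently. Cartridges replace beads here, and chemistry replaces length, so a poorly recovered pesticide marker would suggest falsely low exposure. Your missing material, however, might remain stuck, so saving the liquid is insufficient.

With urine and those solvents, Oasis HLB yields only about a tenth of the phenolic acid, whereas Bond Elut Plexa yields nearly all. For your other analyte, a polar neutral, they trade places. In wastewater, this is only a suspicion.

Test both sorbents on pooled wastewater, with blanks, comparing triplicates spiked before and after extraction. Seek losses in the effluent, wash and a second, methanolic elution. If neither suits both compounds, try another eluent, or favour the one needing most sensitivity and give the other its own labeled standard. Then set spike levels.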